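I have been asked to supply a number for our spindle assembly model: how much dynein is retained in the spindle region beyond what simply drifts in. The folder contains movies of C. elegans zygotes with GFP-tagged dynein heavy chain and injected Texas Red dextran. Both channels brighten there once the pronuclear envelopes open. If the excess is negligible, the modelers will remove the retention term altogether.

I could easily hand them a false zero. Dextran builds up in this region too, so dividing by it would cancel much of dynein's excess. Ordering another size is unlikely to help, because the buildup occurs across sizes.

I need fresh movies with rhodamine-labeled polyethylene glycol (PEG), which should enter without concentrating. Support for that is slim, so I'll first verify that PEG alone levels off at cytoplasmic brightness. At that plateau, I'll calculate E as dynein's spindle-to-cytoplasm ratio divided by PEG's. The modelers get E − 1, the excess relative to passive entry.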